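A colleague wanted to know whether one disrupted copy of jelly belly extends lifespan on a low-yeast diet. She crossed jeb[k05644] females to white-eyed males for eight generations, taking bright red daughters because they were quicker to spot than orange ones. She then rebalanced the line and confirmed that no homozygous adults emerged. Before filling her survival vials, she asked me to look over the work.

The orange daughters matter most. In this stock, orange marks the jeb insertion, while red marks a separable second insertion that is also homozygous lethal. She has probably bred out her allele. She should test by PCR across the transposon–jeb junction, with the original stock as a positive control. If her line is negative, she must restart, breed each shade separately, and genotype the founders before choosing. Merely differing from wild type would not vindicate her line: the wrong derivative can have raised jeb mRNA, and the correct one only a modest reduction.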